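To rank enzymes that burst bacteria, biochemists watch a cloudy suspension clear. Weakened variants may do little for an hour before working rapidly, possibly because damage to the cell wall must accumulate. A run sized for the normal enzyme declares them inactive. The general hazard is letting the fastest specimen decide how long everything is watched.

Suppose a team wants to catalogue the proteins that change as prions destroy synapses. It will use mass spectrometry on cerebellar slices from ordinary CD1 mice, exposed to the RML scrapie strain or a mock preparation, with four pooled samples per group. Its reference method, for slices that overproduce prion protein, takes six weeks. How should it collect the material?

Again the available timetable comes from the speediest case, so slower change could go unrecorded. The overproducing slices resemble the brisk enzyme, and ordinary slices the lagging one. Collected at six or even twelve weeks, they would yield a catalogue of infection that misses the destruction.

How long to wait has to be known from the tissue itself. It behaves much like the living animal: prions plateau around day 77, but neuronal and synaptic loss is detectable only from about day 140. Well-kept slices survive 168 days. The team should collect on days 140 and 168, just as for testing protective drugs, and stain companion slices to confirm loss against equally old mocks.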